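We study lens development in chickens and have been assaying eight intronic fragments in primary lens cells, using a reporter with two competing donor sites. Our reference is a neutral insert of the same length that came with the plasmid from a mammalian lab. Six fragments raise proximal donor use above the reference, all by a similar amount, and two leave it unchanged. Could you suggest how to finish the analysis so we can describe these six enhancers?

Announcing six enhancers could get the story backwards. If the reference suppresses the proximal donor, six inert fragments would all rise above it by a similar amount, while the two that match it would be your real regulators. That can happen when an insert was vetted only for exonic motifs and contains an intronic one.

Look for conserved intronic elements as well as exonic enhancers and silencers in the reference, covering its junctions and every variant in each family. Above all, add unrelated, equally long, similarly screened controls until you have six to nine, because motif searches overlook some active inserts. Transfect everything in triplicate and calculate distal / (distal + proximal).

Exclude a control only if it has a motif and behaves accordingly. Disclose exclusions and plot unexplained outliers. Test the fragments against the remaining mean (t test, p below 0.01), then against the most suppressive remaining control, keeping the spread among controls in view.

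Mammalian patterns may not carry over to chicken lens, so check where the reference falls within your own panel.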